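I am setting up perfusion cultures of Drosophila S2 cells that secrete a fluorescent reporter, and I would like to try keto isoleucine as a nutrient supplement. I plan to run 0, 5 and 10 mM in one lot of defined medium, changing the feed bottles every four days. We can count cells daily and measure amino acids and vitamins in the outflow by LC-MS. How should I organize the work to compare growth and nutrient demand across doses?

Assay riboflavin in all three finished feeds before you inoculate, and give each culture its own inlet value. A shared lot does not guarantee a shared vitamin supply, because keto isoleucine can remove riboflavin before the medium reaches any cells. Your top dose might lose somewhere around two thirds. Outflow data alone would make that look like greater demand, and a shortage could be misread as a direct growth effect. The figure is only semi-quantitative and may not carry over to insect medium. Thiamine, by comparison, can form adducts without an appreciable fall in concentration.

First, measure intact riboflavin by standard addition, so that signal suppression by the supplement cannot imitate depletion. Finding no degradation peaks proves little. Record pH, osmolality and the actual keto acid dose too.

Second, keep cell-free portions in your cold store, in feed bottles for four days and under reactor conditions. Sample over time, and let the results determine how often you change bottles.

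Third, act on any loss larger than your assay's variability. Try darkness together with a separate keto acid feed or addition just before use. Other options are topping up riboflavin or running an equally depleted control. None is validated, so measure again afterward. If all feeds agree for their whole working life, skip this step.

Fourth, at steady state, compute q = [D × (Cin − Cout) − L]/Xv. D is the perfusion rate, Cin and Cout are measured for that culture, L is the chemical loss per volume and time inside the reactor, and Xv is viable cell density. Never fill in Cin from the zero-dose feed or an assumed percentage loss.

Finally, if riboflavin was low, repeat the affected dose with the vitamin brought back to the control level. A growth difference that disappears points to vitamin supply, while one that remains is more plausibly due to the supplement.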